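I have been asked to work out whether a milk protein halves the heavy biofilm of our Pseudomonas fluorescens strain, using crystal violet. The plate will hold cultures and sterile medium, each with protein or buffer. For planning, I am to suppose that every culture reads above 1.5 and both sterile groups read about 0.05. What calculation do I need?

Most people would start by subtracting the matching blanks, and I see no reason to differ. That goes wrong when sterile wells stain more than their cultures, as with PLL lectins and the thin biofilm of Photorhabdus laumondii TT01, where it produces negative biofilm. Here the blanks are alike and only about a thirtieth of the lowest culture reading, far too small to create or conceal a twofold change. I will subtract each sterile mean from its culture mean and divide the corrected protein value by the corrected buffer value.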